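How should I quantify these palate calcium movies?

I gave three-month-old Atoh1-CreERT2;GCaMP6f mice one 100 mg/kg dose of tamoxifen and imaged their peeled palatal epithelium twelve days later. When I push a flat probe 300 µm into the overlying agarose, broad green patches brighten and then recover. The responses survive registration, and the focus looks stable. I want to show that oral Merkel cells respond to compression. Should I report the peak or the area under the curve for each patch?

Neither measure shows that Merkel cells responded until you identify the cells. In adult palate, your driver can put most of its label in other epithelial cells, probably keratinocytes, although that is unconfirmed. Non-Merkel cells can give large, spreading calcium responses to compression, which survive registration because they are real.

Stain whole mounts for GFP and keratin 8 (K8), and divide the double-positive area by the total GFP area. Count cells instead if their edges are clear. The warning about this driver rests on little evidence, so keep your cross if nearly all its label is K8-positive.

Otherwise, switch to VGLUT3-Cre with GCaMP6f and repeat the stain. Raising the tamoxifen dose probably won't improve specificity. Outline single cell bodies about 9–12 µm wide, skip irregular patches, subtract background, and compute (F − F0)/F0 against the prestimulus baseline F0. Peak values are fine at that point. If you move to gingiva, use only cells in clusters.

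Describe your current movies as responses of labeled epithelial cells, except where you can match an individual responder to a K8-positive cell.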